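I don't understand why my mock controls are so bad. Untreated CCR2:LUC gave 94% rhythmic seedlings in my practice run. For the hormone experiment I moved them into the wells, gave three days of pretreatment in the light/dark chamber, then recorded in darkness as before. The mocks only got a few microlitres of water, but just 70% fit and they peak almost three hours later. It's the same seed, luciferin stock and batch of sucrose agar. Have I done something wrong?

Probably not. Your mocks spent three extra days in the wells, and I'd suspect that well before the water. On sucrose agar, each extra light/dark cycle in the wells can leave CCR2:LUC rhythms more damped in darkness and delay them by about an hour, which fits both your failed fits and your late peaks. Why this happens is unclear.

Next I'd consider age, if these were three days older, and then the water, which can leave a small seedling sitting wet. Check too that the pretreatment chamber's lights match your growth cabinet's and that darkness began at the same time after dawn, since a mismatch could explain the delay.

One plate should separate the rest. Using a single sowing, compare seedlings moved three days early with seedlings moved on recording day, each with and without water, 24 per group. If both early groups are poor, it's the time in wells, so pretreat on ordinary plates, transfer late in the light period and record from that dusk. If you must pretreat in wells, give all groups the same, shortest workable stay, load extra seedlings and perhaps try a breathable seal. If only the watered groups suffer, put the treatment in the agar. If all four are poor, go back to the practice age and chamber.

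Keep your hormone data, since these mocks are the right comparison. Report the percentage of failed fits, and also average relative amplitude error with each failure scored as 1, so the weakest rhythms still count. Just be cautious if the hormone appears to improve or advance rhythms, as it may be offsetting the effect of the wells.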